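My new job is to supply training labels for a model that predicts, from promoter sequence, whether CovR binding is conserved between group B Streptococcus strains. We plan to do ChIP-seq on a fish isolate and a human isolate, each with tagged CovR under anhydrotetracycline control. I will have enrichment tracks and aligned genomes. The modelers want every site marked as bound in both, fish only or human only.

Ordinarily I would pick one low dose and intersect the peak lists. But shared sites can drop below threshold in one strain, and the model would then be trained to find sequence explanations for false differences.

So my main request is for both isolates at 50 and 200 ng/ml, with untagged and uninduced controls. The larger dose shrinks the gap, though it can add background where CovR is more phosphorylated. That benefit is known for plasmid expression during exponential growth in rich medium, so I'll use those conditions.

I also need Westerns for abundance and a 12.5% Phos-tag gel, loading 20 μg of cold, unboiled extract alongside a heated control. If one isolate has weaker peaks, low phosphorylation would be a suspect, but I couldn't exclude less tagged protein or worse recovery. Nor can I assume that the longer peak list is complete, since phosphorylation differences can hide sites on either side.

Labs don't all see the same relationship here, so I'll check ours first. Alongside the blots, I'll run replicate ChIP-qPCR at both doses on several identical promoter and non-promoter sequences, including weak sites, an unbound locus and the untagged control. Agreement on everything within scatter would justify one dose. Unequal abundance means adjusting and repeating, while unequal phosphorylation or enrichment means sequencing both. None of this will prove a cause.

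For labels, I'll require enrichment over fourfold and an irreproducible discovery rate under 0.05 throughout. Passing in each isolate at either dose earns "both". I'll compare enrichments one site at a time, with promoters in their own group, and reopen every missing call at a cutoff of onefold. Such faint signal is common, so those sites stay unresolved.

Even two negative doses need a look at gene presence, sequence and phosphorylation, as it's unsettled whether induction brings back sites that low phosphorylation favors. I'll give single-isolate labels only to sites that survive that review, and withhold the ambiguous ones from training.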